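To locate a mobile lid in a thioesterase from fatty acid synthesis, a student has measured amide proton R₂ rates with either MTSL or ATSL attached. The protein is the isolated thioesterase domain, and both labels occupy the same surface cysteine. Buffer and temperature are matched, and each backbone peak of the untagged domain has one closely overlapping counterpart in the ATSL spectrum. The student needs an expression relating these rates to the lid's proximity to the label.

Relaxation contributions add, so R₂(MTSL) = R₂(intrinsic) + Γ₂. ATSL supplies the intrinsic term provided it preserves the protein's conformations. That assumption can break down when the label rides on a phosphopantetheine arm and holds it in two long-lived states, splitting peaks. This domain has no such arm, and its surface label leaves the peaks single and in place. We can therefore set R₂(intrinsic) = R₂(ATSL), giving the usual Γ₂ = R₂(MTSL) − R₂(ATSL). For comparable motions, Γ₂ scales with the average of r⁻⁶, where r is the electron-proton distance, so larger values identify lid residues that approach more closely or more often.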